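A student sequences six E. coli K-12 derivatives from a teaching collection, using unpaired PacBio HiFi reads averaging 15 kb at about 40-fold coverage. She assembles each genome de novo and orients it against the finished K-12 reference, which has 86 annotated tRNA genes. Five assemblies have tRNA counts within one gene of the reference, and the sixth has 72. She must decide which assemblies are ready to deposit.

**Question 1. When should a sound assembly contain far fewer tRNA genes than its reference, and does that apply here?**

A large shortfall is expected when unpaired reads are only a few hundred bases long. Tandem tRNA arrays and rRNA operons then break contigs and can drop out whole, taking about half of K-12's tRNA genes with them. This student's reads average 15 kb. An rRNA operon is roughly 5 to 6 kb long, and the tRNA arrays are shorter, so her reads cross these loci and reach unique sequence on both sides. The cause of the shortfall is absent, and she should expect nearly the full reference count.

**Question 2. How should she carry out the check?**

She should use the ordinary comparison with the reference. First, she runs the same tRNA predictor, with the same settings, on the reference and on all six assemblies, because a predictor may differ slightly from the published annotation. Second, she confirms that she has scanned the complete output of each assembly. Third, she compares each count directly with the reference count, subtracting nothing for arrays or operons. Finally, she aligns the assemblies to the reference to locate any differences. The five assemblies within one gene of the reference meet this criterion and can be deposited if their other quality checks are satisfactory.

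**Question 3. What should she do about the assembly with 72 genes?**

She should hold it back, because a deficit of 14 is not a normal consequence of her sequencing method. The alignment will show which loci are missing. She should then map the original reads to the reference and inspect those positions. If reads contain the genes along with their flanking sequence, the fault lies in assembly or later filtering, and she should repeat that step. If reads consistently join the two flanks without the intervening genes, the strain probably carries a real deletion. If few reads cover the region at all, she should examine the library before concluding anything.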